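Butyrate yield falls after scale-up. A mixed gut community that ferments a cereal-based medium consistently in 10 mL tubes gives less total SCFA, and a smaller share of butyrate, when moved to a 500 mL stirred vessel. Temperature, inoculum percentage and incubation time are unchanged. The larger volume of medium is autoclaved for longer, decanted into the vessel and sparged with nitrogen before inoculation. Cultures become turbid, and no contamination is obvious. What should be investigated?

Suspect oxygen first, since decanting reaerates medium and many butyrate producers are very sensitive. Turbidity doesn't prove anaerobiosis. Investigate in this order:

1. Check redox with resazurin or a probe. Autoclave in the vessel, cool under oxygen-free gas, add 0.5 g/L cysteine hydrochloride and check seals and tubing.
2. Check whether decanting leaves cereal solids behind, and restore them. They supply substrate, and their surfaces may modestly raise SCFA (this varies between labs, so test with inert beads).
3. Follow pH, because nitrogen strips carbon dioxide from bicarbonate buffer. Use 20% carbon dioxide in nitrogen and match the tubes' pH profile.
4. Look for browning, since longer autoclaving damages sugars and vitamins. Sterilise the cereal separately and filter-sterilise vitamins.
5. Reduce stirring to 50 to 100 rpm, as shear can disturb particle colonisation.

To separate these quickly, transfer freshly inoculated vessel culture into anaerobic tubes alongside your usual tubes. Poor results implicate medium preparation, while normal results implicate vessel operation.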